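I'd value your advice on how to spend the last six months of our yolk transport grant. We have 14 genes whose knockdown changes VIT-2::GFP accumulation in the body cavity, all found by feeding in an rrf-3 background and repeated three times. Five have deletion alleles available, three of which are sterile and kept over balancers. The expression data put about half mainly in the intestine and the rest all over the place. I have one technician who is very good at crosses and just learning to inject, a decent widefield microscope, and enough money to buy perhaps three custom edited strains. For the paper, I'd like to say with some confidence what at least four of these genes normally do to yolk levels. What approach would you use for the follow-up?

I'd build the paper on mutants for the viable genes and auxin-inducible degrons for up to three others. Sterility itself causes yolk to accumulate in the body cavity, so the three balanced deletions would be hard to interpret alone.

Spend the first three weeks sequencing the clones and repeating RNAi from L4 in rrf-3 and wild-type reporter animals side by side, scoring intestinal, body cavity and oocyte fluorescence alongside egg production. Favour genes whose yolk phenotype appears while ovulation is still normal. Expect many effects to weaken in wild type. An occasional one may reverse, possibly because knockdown in rrf-3 is deeper or reaches more tissues. If a reversal repeats, keep the gene, but use a mutant or degron before saying whether it normally raises or lowers yolk. Meanwhile, have your technician outcross the two viable deletions and introduce the reporter.

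Order the degron alleles by the end of month one, as delivery and crosses could take three months. Buying them makes better use of your technician than relying on new injection skills. Avoid GFP tags, and prepare intestinal or germline TIR1 lines carrying the reporter while you wait. Then treat young adults with 1 mM auxin and image over 24 hours, including untreated animals and auxin-treated TIR1-only controls.

Widefield imaging at fixed exposure is adequate. Add rme-2 RNAi as an uptake-defective reference, and check endogenous yolk proteins on a Coomassie gel to help separate altered amount from redistribution.

That gives you five chances at four genes. If one fails, a second, non-overlapping RNAi clone plus intestine-specific knockdown is a cheaper, somewhat weaker substitute, provided the direction agrees across strains. Reserve the final month for repeats and writing.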